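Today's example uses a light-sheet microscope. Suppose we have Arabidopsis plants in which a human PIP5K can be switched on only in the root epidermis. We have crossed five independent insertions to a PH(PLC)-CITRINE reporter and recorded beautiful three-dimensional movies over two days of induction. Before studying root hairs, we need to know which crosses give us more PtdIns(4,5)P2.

You will be tempted to pick the movies where the cell edges brighten. But this probe can sit in the cytosol of root cells even when the kinase has made a great deal of lipid. We don't know why, and better optics cannot make a probe bind.

So measure lipids in all five crosses and the parent, with and without inducer, at least in triplicate. Label with radioactive phosphate, separate the extracts on thin-layer plates, and express PtdInsP2 and PtdInsP as shares of labeled phospholipid. Divide induced by mock. You want the PtdInsP2 share and the PtdInsP2/PtdInsP ratio to rise consistently more than in the parent, starting from a normal baseline.

Our design needs one extra caution. Only the epidermis is making the enzyme, so a whole-seedling extract dilutes the change, and a small rise may matter. Here the light sheet earns its keep. Bring in a red PH(FAPP1) probe for PtdIns4P and watch whether it leaves epidermal plasma membranes. That supports local substrate consumption, although it cannot tell you how much product formed.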